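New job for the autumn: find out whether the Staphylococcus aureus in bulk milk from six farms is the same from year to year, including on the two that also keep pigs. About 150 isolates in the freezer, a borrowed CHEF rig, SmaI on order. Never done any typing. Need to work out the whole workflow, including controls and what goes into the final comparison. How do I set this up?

Use the CDC S. aureus PFGE protocol, but order Cfr9I as well. Livestock-associated CC398, common in pigs, methylates its SmaI sites and won't cut, so you could lose a persistent strain on those two farms. Cfr9I cuts the same sites despite this, giving comparable patterns.

Streak to purity, confirm the species and practise on ten isolates. Make plugs with lysostaphin, wash thoroughly and digest slices with about 30 units of SmaI at the supplier's temperature, usually 25 °C. Run 1% SeaKem Gold in 0.5× TBE at 14 °C, 6 V/cm and 120°, switching from 5 to 40 seconds over 21 hours. Allow about 20 gels, including repeats.

Put XbaI-digested Salmonella Braenderup H9812 in the outer and middle lanes, and process NCTC 8325 with each batch as a digestion control. If an isolate stays uncut while that control works, use Cfr9I and confirm with a CC398 PCR.

Compare using Dice and UPGMA at about 1.5% tolerance, treating up to three band differences as probably related, and rerun matches between years side by side. Include every isolate in the final tally by farm and year, even untypeable ones. Common cattle clones can look alike across farms, so sequence a few key matches.

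If the rig's loan is short, outsource spa typing first and run PFGE only on recurring types.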